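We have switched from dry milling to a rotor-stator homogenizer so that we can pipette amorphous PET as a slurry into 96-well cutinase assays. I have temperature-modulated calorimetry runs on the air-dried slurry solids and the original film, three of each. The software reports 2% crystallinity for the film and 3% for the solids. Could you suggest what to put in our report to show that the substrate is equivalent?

The usual report would quote those crystallinities, but they cannot show whether homogenizing has turned readily digested mobile amorphous PET into the more resistant rigid amorphous form. Both count as noncrystalline.

Your runs can separate them, provided heat capacity was calibrated. Open the reversing heat-capacity curve from the first heating, before melting erased the processing history. Project the baselines below and above the glass transition to its midpoint and read the gap, ΔCp, in J/(g·K). Only mobile material produces that gap. Report three values for both film and solids:

- The mobile fraction is ΔCp/0.405.
- Crystallinity is the melting enthalpy minus the magnitude of the cold-crystallization enthalpy, both from total heat flow, divided by 140 J/g.
- The rigid fraction is one minus the other two.

Claim equivalence only if all three agree, provisionally within three percentage points for crystallinity and five for the others. If mobile material has become rigid beyond your uncertainty, remake the slurry from pre-frozen film and keep it cold. These tolerances are unvalidated and surface damage can escape detection, so confirm with size-matched digests of cooled and uncooled preparations.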